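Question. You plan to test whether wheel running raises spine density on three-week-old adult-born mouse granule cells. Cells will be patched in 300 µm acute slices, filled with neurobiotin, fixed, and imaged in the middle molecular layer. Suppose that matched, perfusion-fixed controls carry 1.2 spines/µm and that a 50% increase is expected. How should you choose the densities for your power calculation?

Model answer. These cells will be cut out and loaded while alive, whereas the reference cells are fixed in place. Living cells react to preparation, sometimes altering the very property being measured. Primary blood vessel cells, for instance, often express introduced DNA poorly, probably because its arrival sets off their immune defences.

Here, slicing or filling may make new spines retract, although that explanation is unproven. Using the perfused figures would overstate the absolute difference and leave the experiment underpowered.

Young granule cells can show about 45% fewer spines after filling, however bright the label, so the gains known from sliced CA1 should not be assumed. The drop appears roughly proportional across groups. Keep the 1.5-fold ratio, but multiply both densities by 0.56, giving about 0.67 and 1.01 spines/µm. Power the experiment for a difference of 0.34 instead of 0.6. Because the factor rests on little evidence, replace it with your own from a pilot, dividing mean filled density by mean perfused density.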